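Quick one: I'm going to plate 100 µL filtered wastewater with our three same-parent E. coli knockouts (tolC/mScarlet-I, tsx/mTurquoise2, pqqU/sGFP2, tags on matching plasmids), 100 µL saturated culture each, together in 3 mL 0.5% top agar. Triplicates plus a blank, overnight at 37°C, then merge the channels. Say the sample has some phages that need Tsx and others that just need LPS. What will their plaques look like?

Once the agar sets, each cell is fixed in place, leaves stationary phase and grows into a microcolony. With roughly a hundred million or more of each strain, a diffusing phage meets all three within a short distance. A Tsx-dependent phage multiplies in the tolC and pqqU knockouts but cannot infect the tsx knockout, which keeps growing and making mTurquoise2. An LPS-dependent phage finds its receptor on all three.

Could the tags or unequal fitness create a misleading colour? The tolC cells have poor efflux and could suffer from detergents or bile salts, but your wastewater is diluted about thirtyfold in the top agar and further into the plate. Matching plasmids keep the burden similar, and overnight growth in thin, aerated agar lets all three proteins mature. Modest growth differences would tint the whole lawn. A false coloured plaque requires one strain to survive locally while the others lyse, which is unlikely in a shared background unless its deletion affects infection. Your blank will show whether all three form a lawn.

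So Tsx-dependent plaques should be cyan, or whichever colour you assign to mTurquoise2, with matching holes in the red and green channels. They will look turbid in ordinary light, and the cyan may be brighter than the surrounding lawn because the survivors have less competition. Phages needing only the LPS your parent strain carries should give clearer plaques that are dark in all three channels and black in the merge.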